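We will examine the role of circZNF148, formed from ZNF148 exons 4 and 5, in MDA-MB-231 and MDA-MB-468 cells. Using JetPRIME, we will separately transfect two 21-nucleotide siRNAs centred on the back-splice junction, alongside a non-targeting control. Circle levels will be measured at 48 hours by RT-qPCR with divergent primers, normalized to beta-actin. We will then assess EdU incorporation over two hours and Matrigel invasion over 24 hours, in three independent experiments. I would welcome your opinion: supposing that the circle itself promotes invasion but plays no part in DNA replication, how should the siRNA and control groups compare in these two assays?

Let's start with what else our siRNAs can touch. The back-splice joins the end of exon 5 to the start of exon 4, and both sequences also occur in linear ZNF148 mRNA. Could we silence the host gene too? Efficient Argonaute cleavage needs extensive pairing through the centre of the guide. A junction-centred 21-mer offers only about ten or eleven contiguous matches at either linear site, with pairing breaking down around the cleavage position. Seed-mediated repression remains possible, but it is usually weak within coding sequence. We would need substantial loss of ZNF148 protein to change the phenotype, and this design makes that unlikely. A linear-specific qPCR on the same RNA would confirm it.

Next we have JetPRIME and the duplex itself, which can stress cells and slow both replication and movement. Our non-targeting control receives the same exposure, so only toxicity specific to the targeting sequences would separate the groups. That is unlikely to be large for both siRNAs at ordinary doses, particularly if their seeds differ. The two-hour EdU pulse is too brief for its own toxicity to matter much, and Matrigel is common to all groups.

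Finally, does the knockdown last long enough? Circles resist exonucleases, but Argonaute cuts internally, and silencing generally persists for several days. Depletion at 48 hours should therefore cover the following 24 hours of invasion. With replication unchanged, differences in cell division should not distort the invaded-cell count either.

Given effective knockdown, we should see fewer invading cells with both siRNAs than with the control, and essentially the same EdU-positive fraction in all groups. The direction should hold in both lines, although the difference will probably be easier to see in the more invasive MDA-MB-231 cells.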